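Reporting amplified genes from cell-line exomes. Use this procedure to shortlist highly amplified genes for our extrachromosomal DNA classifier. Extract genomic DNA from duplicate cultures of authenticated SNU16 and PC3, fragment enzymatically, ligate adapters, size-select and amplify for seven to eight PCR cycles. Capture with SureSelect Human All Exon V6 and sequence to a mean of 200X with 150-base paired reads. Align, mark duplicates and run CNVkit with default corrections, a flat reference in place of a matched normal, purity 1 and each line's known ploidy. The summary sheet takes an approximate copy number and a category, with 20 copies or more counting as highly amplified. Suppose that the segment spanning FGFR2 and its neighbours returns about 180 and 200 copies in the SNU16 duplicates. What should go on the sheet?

The duplicates agree to about 10%, and their mean of 190 copies is more than nine times the cutoff. Both use the same flat reference, however, so could uneven exon capture have inflated them together? Without a matched normal, some differences in bait efficiency survive CNVkit's corrections. These might shift individual targets by roughly twofold, but they tend to average out over a segment covering many exons in neighbouring genes. To change the category, the whole segment would have to be overestimated about ninefold, or more than three log2 units. Capture bias and seven to eight PCR cycles cannot plausibly do that. Even a twofold overestimate would leave about 95 copies.

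Purity 1 is appropriate for a cell line, and the known ploidy sets the scale for converting relative depth to copies. The result is an average across the cells in each culture and is precise enough for a sheet that asks for an approximate number. FGFR2 therefore belongs on the classifier shortlist, with the other genes on the segment listed as co-amplified.

Enter: **SNU16, FGFR2, approximately 190 copies (duplicates 180 and 200), highly amplified.**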